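Anyone mapping chromosome contacts in tissue would assume that a thick slice is the safe choice, since it survives handling. Yet the enzyme that must cut the DNA can work poorly in slices much over ten micrometres, possibly because it has trouble moving through fixed tissue.

Now take curli, a bacterial fibre detected by breaking it apart with acid and looking for the pieces. In gut samples, one acid treatment can release no detectable pieces though fibres are present, perhaps because debris covers them. Both failures seem to come from what surrounds the target.

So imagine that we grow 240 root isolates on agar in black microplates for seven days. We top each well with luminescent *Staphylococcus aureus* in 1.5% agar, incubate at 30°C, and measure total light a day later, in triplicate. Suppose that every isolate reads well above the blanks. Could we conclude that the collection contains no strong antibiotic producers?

Notice that we have buried our target too, and buried targets can be spared by a perfectly good reagent. For the enzyme or the acid, substitute the antibiotic. For the tissue, substitute the overlay. A strong producer can kill the reporter above it and leave a shining border, probably because hydrophobic compounds diffuse badly in agar. The instrument cannot tell where the light came from, and replicates can all repeat the error. We might be writing off our best strains.

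The tissue workers must cut thinner or treat repeatedly. We can dispense with the overlay altogether, and should add the reporter in broth before drawing any conclusion. Dilute it from 5 × 10^7 CFU/mL a hundredfold, give each well 100 µL, and include a known hydrophobic-antibiotic producer. Read at 24 hours and again at 48. And since a mere competitor can dim a well, insist that a hit reach background: the blank mean plus four standard deviations, or less.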